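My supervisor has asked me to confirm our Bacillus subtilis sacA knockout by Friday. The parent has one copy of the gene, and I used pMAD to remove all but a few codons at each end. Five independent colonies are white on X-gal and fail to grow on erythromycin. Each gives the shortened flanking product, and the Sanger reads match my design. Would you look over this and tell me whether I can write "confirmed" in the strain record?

Writing "confirmed" today would claim that sacA is gone from the cell, when you have shown only that it is gone from its usual position. Some clones acquire a copy of the target at another locus during pMAD construction, even when the parent had just one. Your Sanger reads do not reach such a copy, and your plates detect only vector markers. If it were expressed, you could underestimate the gene's role in using sucrose.

You can settle this by Friday.

First, order two primers that both bind within the stretch you removed, giving a product of a few hundred base pairs. Stay away from the arms and the codons you kept, and check that neither primer matches a related gene such as sacC.

While you wait, streak all five candidates to single colonies and extract DNA. Consider any frozen stocks provisional.

Next, run the new primers on the candidates, the parent and a tube without template. Amplify an unrelated gene, such as rpoB, from those same candidate extracts. In the same session, test for the pMAD backbone, and repeat the flanking PCR if your original primers were not outside the arms.

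Read the controls first. The parent must give the sacA band, the tube without template must be blank, and every candidate must give rpoB. You can then confirm any candidate that has the correct junction and yields neither sacA nor backbone.

If sacA amplifies, the cause could be a relocated copy, mixed cells or contamination. Restreak, make new DNA and throw the clone out if the band persists. Hold the growth assays until this is done.

All five may pass, since relocated copies have been described only briefly and their frequency is unknown. Note in the record which segment you tested, as the PCR speaks for that segment alone.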